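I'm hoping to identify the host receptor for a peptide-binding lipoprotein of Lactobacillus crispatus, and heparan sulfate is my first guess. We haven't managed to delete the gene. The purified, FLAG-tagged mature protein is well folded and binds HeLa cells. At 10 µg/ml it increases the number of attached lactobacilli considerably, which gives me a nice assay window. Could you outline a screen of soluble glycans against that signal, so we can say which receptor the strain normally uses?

Start by making a version of the protein that binds HeLa cells but not lactobacilli, and check that it inhibits attachment before you screen glycans. Your large signal probably arises because added protein coats the bacteria and links them to the cells. Such bridging can overwhelm competition and lift adhesion by an order of magnitude. A glycan that removes it tells you about the added protein, without showing that the strain normally attaches this way.

1. Incubate your current protein separately with HeLa cells and intact bacteria, then measure anti-FLAG staining by flow cytometry against antibody-only samples. Good folding and host binding do not make it a valid competitor.
2. If both are positive, locate the ligand-binding domain in a predicted structure and express it alone. Try cutting away the N-terminal region first, as the mature protein can retain bacterial binding without its signal peptide.
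3. Repeat both binding tests. Move the boundaries until HeLa binding is retained and bacterial staining is at background. Be strict here, because weak residual binding can still increase adhesion.
4. Run the fragment, your present protein and an irrelevant protein on one plate at 0.1–10 µg/ml, adding each with the bacteria for an hour. Extend the range if the fragment is not yet saturating.
5. Calculate R as bound bacteria per cell divided by the irrelevant-protein value. Percent inhibition is 100 × (1 − R). Look for R above one with the mature protein and below one with the fragment. If a validated, saturating fragment does nothing, other adhesins may suffice on HeLa, so try another line.
6. Now add heparin as a heparan sulfate mimic, both to bacteria alone on the cells and to wells containing the mature protein. If your guess is right, it should reduce native adhesion as well as the enhancement. Treat other glycans likewise.

Together, these outcomes would support your proposed receptor. Paralogs could use the same sites, so state that limit until deletion and complementation become possible.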